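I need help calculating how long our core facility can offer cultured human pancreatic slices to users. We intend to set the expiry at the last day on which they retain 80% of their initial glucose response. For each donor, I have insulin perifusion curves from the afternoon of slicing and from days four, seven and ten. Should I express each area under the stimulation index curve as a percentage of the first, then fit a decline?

Replace the denominator first, or you risk setting the expiry too late. Slicing temporarily depresses glucose-stimulated secretion, apparently even after hours of washing, so your percentages will probably be inflated. With new donors, measure the reference after about 24 hours of well-oxygenated culture on gas-permeable dishes. Calculate retention within each donor as 100 × later area ÷ rested area, then apply your threshold. No established correction factor can rescue the old references. Because the evidence for recovery is limited, also test consecutive slices on cutting day to gauge the bias in your facility.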